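Where does a signal go when a model has no place for it? In MRI measurements of brain blood flow, some magnetically labelled water enters the cerebrospinal fluid. The customary model holds that contribution at zero, so the signal is assigned to adjacent grey matter, whose flow is overestimated. In general, whatever a fit may adjust inherits the errors of whatever it may not.

**Worked case.**

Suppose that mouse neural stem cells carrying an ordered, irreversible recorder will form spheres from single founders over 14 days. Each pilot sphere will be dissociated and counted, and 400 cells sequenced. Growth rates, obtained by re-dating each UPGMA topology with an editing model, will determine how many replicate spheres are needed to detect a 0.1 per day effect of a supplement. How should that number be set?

The calculation depends on rates fitted to trees that the model cannot rearrange. Each topology is an imposed assumption, like the absent fluid signal, and division times must accommodate its mistakes, probably by moving earlier. Rates would then be inflated, perhaps unequally between spheres, so their spread could reflect clustering errors and give the wrong replicate number. Unlike the scan, a tree can't be mended with one added term.

In cultured clones, re-dating fixed UPGMA can more than double growth. In spheres this remains a suspicion, to be checked by freeing the topology. Infer each pilot's topology and times jointly, with the origin at 14 days, or failing that, rescale its UPGMA tree linearly to that height. Estimate the sampling fraction, since fixing it from the count can also bias the net rate r. Compare exp(14r) with each sphere's count, resolve any large mismatch, and only then use the spread of rates to set the replicate number.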